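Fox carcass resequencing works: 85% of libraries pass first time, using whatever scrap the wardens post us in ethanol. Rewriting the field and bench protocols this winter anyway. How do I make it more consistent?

I'd standardise what the wardens put in the tube. At 85% from mixed scraps, your bench method is sound, and the likeliest sources of variation are tissue choice and too much tissue for the ethanol.

1. Ask for the same tissue every time. Ear tip is easy to collect and usually outlasts internal organs. Limb muscle is a good alternative from fresh carcasses, but avoid liver and gut. For rotten or dried animals, request a tooth as well, packed dry.
2. Send out prefilled, leakproof tubes containing 5 ml of 95 to 100% undenatured ethanol, subject to your carrier's rules. Ask for two pieces about 5 mm across, so the ethanol penetrates quickly and you have a spare. If posting ethanol is awkward, salt-saturated DMSO/EDTA buffer (DESS) works well.
3. Include a fresh blade and a card with a life-size picture of the sample, since people tend to cut generously. Have them record the date and a simple decomposition score in pencil, because ethanol removes ink.
4. Replace the ethanol on arrival, as water from the tissue dilutes it, and store at −20 °C in a spark-free freezer.
5. Extract a fixed amount, around 20 mg for a standard column. Remove the hair, let the ethanol evaporate, mince, and digest overnight with proteinase K at 56 °C. Include a blank in each batch.
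6. Quantify by fluorescence, check fragment size, and use a fixed library input, such as 100 ng if your kit allows. Batch degraded extracts separately, with reduced or no fragmentation.

Before rewriting, sort your past failures by warden, tissue, carcass condition, transit time and extraction batch. If they follow a warden, a phone call may fix most of them, while clustering by batch points to the bench. If they're simply the most decomposed foxes, you're probably near the limit for soft tissue, and I'd send those straight to a degraded-DNA library prep.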